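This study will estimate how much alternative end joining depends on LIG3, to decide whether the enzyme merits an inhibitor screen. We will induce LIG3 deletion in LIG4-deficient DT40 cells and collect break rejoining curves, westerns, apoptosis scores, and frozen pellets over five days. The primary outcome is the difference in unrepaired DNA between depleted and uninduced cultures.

Cultures will be classified as depleted by extract activity, regardless of any remaining band. We will measure cohesive-ended plasmid joining as products/(products + linear substrate), calibrated with control dilutions. In whole-cell extracts this chiefly measures LIG3, even though other ligases sustain cellular repair. The primary comparison will use samples with minimal activity and baseline apoptosis, probably days 3 and 3.5. Activity disappears by days 2 to 3, well before the band, so selecting by blot would favor dying cells and could exaggerate dependence. Because outside findings are inconsistent, we will confirm this timing locally.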